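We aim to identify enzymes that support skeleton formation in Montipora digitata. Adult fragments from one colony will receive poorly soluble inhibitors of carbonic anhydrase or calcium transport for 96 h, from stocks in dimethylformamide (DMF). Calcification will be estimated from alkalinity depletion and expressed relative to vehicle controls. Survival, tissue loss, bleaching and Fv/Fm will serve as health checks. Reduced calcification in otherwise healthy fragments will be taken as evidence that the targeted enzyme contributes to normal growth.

A fragment can pass all four health checks while responding to its vehicle. In at least one clone of this species, DMF brings on ejection of mesenterial filaments within 96 h. The response grows with dose and probably starts under the conventional 100 µL/L limit, whereas the health checks register no effect at 15 times that level. Ejection might be stress or a harmless reflex, and we will not assume that it alters calcification. However, a claim about normal growth requires knowing whether the baseline corals are reacting to DMF.

1. We will first try each inhibitor without vehicle. Excess compound will be stirred in seawater for at least 48 h at 26.5 ± 1.5 °C and settled for at least 1 h, and the middle 80% will be used for dilutions. This cannot exceed solubility and has not been demonstrated above log Kow 3.6, so chemical analysis must confirm a useful concentration.

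2. Where DMF is unavoidable, we will test the lowest workable dose beforehand. Six fragments will receive it and six will receive seawater, each in its own vessel, with renewal at 48 h. An observer unaware of treatment will record ejection as present or absent under a stereomicroscope at 96 h.

3. If the groups differ by just one or two fragments, we will repeat with more. If DMF clearly increases ejection, we will remove it or retest at roughly 6 µL/L or lower. If it adds none, the dose will stand.

4. Experiments using DMF will have the same level in all inhibitor and vehicle groups, plus a seawater control. Solutions will be replaced at 48 h and analysed fresh and aged.

5. Ejection will again be scored in six fragments per group, since a small pilot can overlook a weak response. The health checks will remain, because ejection is no general indicator of toxicity.

We will interpret an inhibitor's effect in terms of normal growth only if it was dosed without DMF, or if its vehicle control matches seawater in ejection as well as calcification and health.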